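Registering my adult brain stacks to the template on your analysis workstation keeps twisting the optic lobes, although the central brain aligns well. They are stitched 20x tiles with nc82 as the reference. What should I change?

Most likely the optic lobes sit at a different angle in your preparations than in the template. They bend easily during mounting, so the affine step fits the central brain and leaves the warp too much to correct. Stitching errors and a mismatched template are the other candidates. Check in this order, quickest first.

1. Confirm that the template includes complete optic lobes, as JRC2018 Unisex does, and that your voxel sizes survived stitching.
2. Inspect the tile seams for doubled neuropil or jumps in z. If you find any, restitch in Fiji with computed overlap, and acquire future tiles with 15 to 20% overlap.
3. Overlay the affine result on the template. If the lobes are already displaced, mask and register the central brain and each lobe separately, then apply those transforms to your signal channels.
4. If twisting appears only after warping, use a coarser grid and stronger regularization, since the repetitive medulla offers few unique features.

Try this on two or three brains before rerunning the batch. Stubborn specimens can be rescued with manual landmarks in BigWarp, and if your neurons stay in the central brain, simply mask the lobes out. For future preparations, use spacers about 0.2 mm thick so the coverslip cannot push the lobes around.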